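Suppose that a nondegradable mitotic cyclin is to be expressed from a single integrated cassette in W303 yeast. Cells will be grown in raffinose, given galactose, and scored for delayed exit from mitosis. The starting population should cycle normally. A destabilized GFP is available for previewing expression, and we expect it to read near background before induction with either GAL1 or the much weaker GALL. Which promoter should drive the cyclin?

Start with what the preview measures. Assuming constant synthesis and first-order loss, steady-state protein equals synthesis rate / (dilution rate + degradation rate). Observed fluorescence is proportional to that amount, plus autofluorescence.

A degron enlarges the denominator, so real synthesis can produce almost no signal. A stable cyclin lacks that rapid removal and accumulates. Two dark GFP cultures therefore do not establish two silent promoters.

Nor can basal synthesis be derived from induced strength. GALL is about 50-fold weaker than GAL1 in galactose, yet leaks more in raffinose. Both are tight in glucose, so testing there conceals the difference too.

An informative measurement thus needs a verified single-copy reporter without a degron, at steady state in the actual raffinose medium. Subtract the signal of reporter-free cells in that medium. Divide by the similarly corrected signal from GAL1 driving the same reporter after overnight induction in log phase. Use that fraction to rank any other candidates.

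For this cyclin, integrate one copy of full-length GAL1, keep the strain on glucose, and use raffinose only ahead of induction.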